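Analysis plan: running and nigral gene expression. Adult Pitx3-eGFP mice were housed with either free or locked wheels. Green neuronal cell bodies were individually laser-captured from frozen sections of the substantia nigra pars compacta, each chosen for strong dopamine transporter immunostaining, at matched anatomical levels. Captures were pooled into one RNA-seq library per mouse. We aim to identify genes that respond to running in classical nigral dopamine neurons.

Each library will be analysed directly as a sample of the target neurons. Pools from this mouse line are misleading when adult tissue is dissociated and sorted on GFP alone. The reporter includes mostly medial neurons with little transporter, many of them non-dopaminergic, and these can be recovered far more readily than classical dopamine neurons. Our cells were cut from sections after transporter staining, so their identity was established individually and none had to survive a sort. No subtype reweighting is planned.

The analysis will follow the standard course.

1. We will inspect library depth, mapping rate and gene-body coverage, deciding on technical exclusions while blind to housing.
2. We will remove genes with very low counts and normalise for library size.
3. We will fit a negative binomial model with housing and processing batch as terms, using the mouse as the replicate.
4. We will report log fold changes and control the false discovery rate at 5%.

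Conclusions will apply to transporter-rich neurons of the pars compacta.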